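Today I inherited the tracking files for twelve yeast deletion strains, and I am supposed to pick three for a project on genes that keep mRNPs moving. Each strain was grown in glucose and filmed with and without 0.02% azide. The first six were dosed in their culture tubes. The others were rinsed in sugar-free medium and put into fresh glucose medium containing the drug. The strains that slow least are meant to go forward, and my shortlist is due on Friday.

Azide added straight to growing yeast slows particles about twice as much as the same dose after a sugar-free wash, possibly because it acidifies the cytosol more. My shortlist could therefore just select the rinsed strains. That factor comes from few reporters, so I cannot simply divide it out. I will run wild type both ways, then repeat all twelve using one delivery, checking ATP, cytosolic pH and volume. Only then will I rank them by 1 − K(treated)/K(untreated), where K is the effective diffusion coefficient.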